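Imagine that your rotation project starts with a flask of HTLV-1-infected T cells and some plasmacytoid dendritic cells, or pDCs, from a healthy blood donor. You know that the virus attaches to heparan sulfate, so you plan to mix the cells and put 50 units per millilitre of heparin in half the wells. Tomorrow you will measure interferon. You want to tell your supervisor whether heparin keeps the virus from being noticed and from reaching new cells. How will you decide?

Most of you expect less interferon. In fact, you get more, along with more pDC contacts, while transmission shows no detectable change. We don't yet know why.

So ask your two questions separately. Measure interferon and infection of reporter T cells, each with and without heparin, beside a real inhibitor, the envelope's receptor-binding domain. Then check whether heparin alters the pDCs' response to a TLR7 agonist, which would suggest a direct effect. Say sensing is blocked only when interferon falls and that response holds. Say transmission is blocked only when transmission falls.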